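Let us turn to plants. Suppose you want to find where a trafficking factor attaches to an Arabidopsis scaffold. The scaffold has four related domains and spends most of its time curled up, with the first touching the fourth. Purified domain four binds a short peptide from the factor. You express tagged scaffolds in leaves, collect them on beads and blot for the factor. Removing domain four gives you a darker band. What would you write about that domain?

A hurried answer calls it purely an inhibitor and denies that it binds in the leaf. That overlooks its ability to do two jobs, holding the peptide and keeping its neighbours covered.

Think of each domain as contributing its accessible fraction divided by its dissociation constant. Add those contributions and you have a rough guide to recovery below saturation. In the curled protein, every contribution may be small. Cut away domain four and you lose one, while three others may grow. Your wild-type lane could have been a masked baseline all along.

So far this is only an explanation, so how do you check? Express the domains separately, alongside a predicted non-binder, and see which recover the factor. Delete the factor's motif and ask whether the darker band vanishes. Repeat the full-length comparison at least three times, correcting for captured scaffold.

If those checks agree, write that domain four is one of several sites. Say that the scaffold uncurls only after testing an unrelated activating mutation with and without your deletion.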